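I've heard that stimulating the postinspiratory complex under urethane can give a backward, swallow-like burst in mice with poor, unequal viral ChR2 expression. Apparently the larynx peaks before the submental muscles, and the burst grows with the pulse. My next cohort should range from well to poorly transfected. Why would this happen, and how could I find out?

The obvious first move is to count labeled cells and blame the low numbers. That won't isolate the cause, because low counts and asymmetry go together in these mice, and injection placement and anesthetic depth may vary too. Recruiting too few neurons, or mostly those on one side, is the probable explanation. The burst itself could be a partly engaged swallow generator. It could also be ordinary laryngeal activation below swallow threshold, which likewise follows the pulse and sometimes brings in submental activity.

First I need clean categories, since counting all double bursts would mix the two responses I want to compare. I'll get reference swallows with 0.1 cc of water in the mouth, accepting that some affected mice won't oblige. I'll compare order and ignore size, because light-evoked swallows are around a third shorter and can be weaker.

Then I'll give 25 bilateral pulses apiece at 40, 80, 120, 160 and 200 ms, with 0.75 mW per laser and random respiratory timing. My lag will be laryngeal peak time minus submental peak time. A positive lag with a stable duration that outlasts short pulses means a swallow. A negative lag with a lengthening burst marks the lookalike. I'll set these against left and right cell counts, remembering that the sparsest animals may show only laryngeal activation.

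To pull the causes apart, I need a mouse that swallows to both water and light. Early in the respiratory cycle, I'll interleave bilateral and one-sided pulses of 40 and 200 ms, lowering the power of each in steps until swallows fail. If only one-sided light reverses the order, that favors asymmetry. If dim bilateral light does it too, that favors low total drive. If nothing reverses, I'll turn to placement or the animal's state.

I'll schedule that test for the good responders, and throughout the cohort I'll log reversed, pulse-scaled bursts as ambiguous, outside the swallow count.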